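Lightly trimmed RNA sequencing reads keep nearly all their data, and the assembler Trinity uses them well. SOAPdenovo-Trans recovers far fewer genes from them than from strictly trimmed reads, probably because of leftover errors. One trimming rule exaggerates the gap between the programs.

Likewise, adding glutathione accelerates some fungal glutathione transferases on a test ester, but makes others undetectable, probably by competing for space. A screen that always includes it discards usable enzymes. In each case, the verdict partly reflects whom the chosen condition suits.

Exercise.

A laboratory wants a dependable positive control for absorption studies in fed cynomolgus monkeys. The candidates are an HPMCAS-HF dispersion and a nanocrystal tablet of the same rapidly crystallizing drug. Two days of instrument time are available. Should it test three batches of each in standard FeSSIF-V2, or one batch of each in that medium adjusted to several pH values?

Solution. The formulations stand where the programs and enzymes stood, and the medium's pH of 5.8 is the common condition. That it favours HF is a particular fact about the polymer: release can be good at 5.8 and fall steeply at 5.0–5.5. Fed monkeys reportedly span about 5–6, so three agreeing batches could certify a control that fails in use. Nor can we simply adopt the best setting, as a programmer could, because the gut supplies it.

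Take the second option. Run triplicates at pH 5.0, 5.5, 5.8 and 6.0 for five hours at 75 rpm, loading at least twice crystalline solubility, and examine the dispersion's residue by X-ray diffraction. Poor acidic release with crystals in the matrix warns of lower, much later exposure. In that event, don't adopt the dispersion without a fed/fasted crossover sampled to 48 hours.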